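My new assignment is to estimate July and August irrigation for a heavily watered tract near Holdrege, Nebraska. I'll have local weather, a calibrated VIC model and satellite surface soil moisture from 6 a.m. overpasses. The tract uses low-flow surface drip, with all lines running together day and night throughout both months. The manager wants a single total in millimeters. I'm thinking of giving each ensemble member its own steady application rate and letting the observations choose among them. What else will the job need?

Each satellite value is a snapshot of the top few centimeters of soil, reflecting recent rain and irrigation less whatever has drained or dried away. The retrieval turns those snapshots into a total by finding how much water VIC needs to be equally wet at the same hour.

That goes wrong when water arrives in pulses and the model supplies it steadily. In VIC simulations of heavily irrigated Nebraska land seen at 6 a.m., totals come out about half too high for daily morning watering and a third too high for twice-weekly watering, despite excellent weekly correlation. Results aren't the same in every lab, so on a pulsed tract I'd check by running equal water on both schedules in my model.

Here, though, all the lines run together day and night. The true schedule is continuous, and that comparison would be the same run twice. A steady rate describes this tract correctly, so my steps are the ordinary ones.

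First, I'll compare VIC with the satellite over similar unirrigated ground and account for any offset. This deserves the most care, because differences above 0.01 cm³/cm³ are common and can shift the total by over a fifth.

Second, I'll divide the period into windows of about 24 days, which suffer less bias from noise than 10-day windows.

Third, I'll draw a broad range of constant rates for each window and run one member per rate, all with the same weather.

Fourth, I'll weight the members by how closely their 6 a.m. moisture matches the observations, and multiply the weighted mean rate by the window's length.

Fifth, I'll compare irrigation with rainfall. If it is less than about four times the rain, I'll tell the manager that noise is more likely to have raised the estimate.

Then I'll add up the windows and deliver the constant-rate total.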